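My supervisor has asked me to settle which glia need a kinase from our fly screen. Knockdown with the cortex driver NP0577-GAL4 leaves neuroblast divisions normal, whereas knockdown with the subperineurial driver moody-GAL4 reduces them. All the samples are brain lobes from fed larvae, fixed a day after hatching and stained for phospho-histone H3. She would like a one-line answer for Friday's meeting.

It is tempting to answer "subperineurial," but I would be reasoning from stock labels. At this age moody-GAL4 also marks just under half of neuropil glia, around 15 cells per lobe. The negative NP0577 result doesn't clear those cells, and another hairpin would reach them again. The evidence behind that estimate is thin, so I need counts from our stocks.

I'll put UAS-histone-RFP under each driver, copy the screen's food, temperature and timing, and stain for Repo. Working through entire lobes with the red channel off, I'll sort nuclei by shape and location: at the surface, among cell bodies, or bordering the neuropil. I expect roughly 95–100 glia in all. With red back on, I'll work out what share of each subtype is labeled, and what share of all labeled nuclei belongs to the intended subtype.

For Friday, my line is, "The kinase is needed in moody-GAL4 cells, probably subperineurial glia, neuropil glia or both." Choosing among those will take knockdowns with verified drivers that separate the two.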